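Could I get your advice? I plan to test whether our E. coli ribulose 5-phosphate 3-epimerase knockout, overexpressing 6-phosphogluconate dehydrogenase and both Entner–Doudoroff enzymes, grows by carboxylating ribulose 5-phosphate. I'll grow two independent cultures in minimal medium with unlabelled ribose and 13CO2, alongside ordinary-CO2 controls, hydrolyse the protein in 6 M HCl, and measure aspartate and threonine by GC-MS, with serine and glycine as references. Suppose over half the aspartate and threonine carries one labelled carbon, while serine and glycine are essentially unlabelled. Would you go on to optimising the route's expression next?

Not yet, because ordinary E. coli would give you that pattern too. Aspartate and threonine come from oxaloacetate, which PEP carboxylase makes by adding bicarbonate to PEP. Natural 13C contributes only about 4% across four carbons, and your ordinary-CO2 controls correct for that. But PEP carboxylase is the main way of replenishing oxaloacetate on a sugar, so it could easily label over half the pool. Serine and glycine would be unlabelled either way.

Where would your route leave a distinctive mark? The fixed carbon becomes C1 of 6-phosphogluconate, and Entner–Doudoroff cleavage puts it in pyruvate's carboxyl group, leaving glyceraldehyde 3-phosphate unlabelled. So I'd look at alanine and valine, which are already in your hydrolysates, using fragments that retain or lose C1.

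I'd also grow wild type on ribose with the same 13CO2, to measure how much label native reactions put there. If your strain has substantial C1 labelling well above that background, with serine still unlabelled, then it's worth optimising expression.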